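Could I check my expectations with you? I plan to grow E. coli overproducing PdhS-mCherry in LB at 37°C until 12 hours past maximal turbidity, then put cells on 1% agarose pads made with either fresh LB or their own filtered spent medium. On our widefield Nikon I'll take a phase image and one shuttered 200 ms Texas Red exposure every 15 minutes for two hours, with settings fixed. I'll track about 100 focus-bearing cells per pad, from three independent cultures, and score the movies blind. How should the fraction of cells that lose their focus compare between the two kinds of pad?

The comparison depends on what the foci are. Overproduced protein can collect at the poles as growth stops, but a stationary-phase focus need not be a permanent inclusion body. Loosely assembled, largely folded protein can disperse when nutrients restore energy supply, chaperone activity and growth. Fresh LB provides that change, whereas spent medium keeps cells close to their starved state while matching the handling and mounting.

Photobleaching could make a focus seem to dissolve, but the series contains only nine exposures, totalling 1.8 seconds. At ordinary widefield intensities, that should remove only a modest part of the mCherry signal, while erasing a bright focus would require losing most of it. Both pads also receive the same light, so a false difference would need much faster bleaching in fresh LB. Moreover, bleaching dims the focus and cytoplasm together, whereas dispersal moves signal from one to the other. It is therefore an unlikely explanation.

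Growth could also mimic loss, since a cell with one polar focus divides to give one daughter without it. Several divisions could substantially lower the proportion of cells with foci, even if none dissolved. Tracking the original cells avoids this, provided loss is scored only when no descendant retains the focus. Growth alone dilutes the diffuse protein but does not spread out an intact aggregate.

The fraction of cells losing their focus should be clearly higher on fresh LB, with most foci persisting on spent medium over the two hours. The exact fraction depends on how much of the material has matured into insoluble aggregate. A fall in focus-to-cytoplasm contrast, with total fluorescence across each lineage largely retained, would support reversible dispersal on return to fresh medium.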